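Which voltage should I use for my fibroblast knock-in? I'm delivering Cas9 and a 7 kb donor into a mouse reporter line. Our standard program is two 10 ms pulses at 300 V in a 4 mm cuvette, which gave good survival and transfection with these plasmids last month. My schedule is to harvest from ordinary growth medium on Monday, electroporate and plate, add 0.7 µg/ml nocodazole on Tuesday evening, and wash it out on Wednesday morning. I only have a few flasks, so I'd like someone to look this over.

Use your standard 300 V program. Voltage becomes a concern when fibroblasts have already spent the night in nocodazole at the time of the pulse. Such cells can be much more easily killed, and about 250 V after a 15-hour arrest would be the starting point. Yours get the drug more than a day after electroporation. On Monday they will be in the same condition as the cells on which your program already works, so turning it down could sacrifice delivery for no reason.

I would run it this way.

1. Harvest healthy, growing cells and put about two million in 250 µl Opti-MEM with 20 µg total plasmid. Ethanol-washed DNA at around 2 µg/µl is a good choice with a large donor.
2. Deliver your two 10 ms pulses, keeping the usual interval, and plate into normal medium.
3. Seed the same number of unpulsed cells in a separate dish.
4. On Tuesday, before adding anything, count a spare pulsed dish and the unpulsed one, seeded equally. Live pulsed cells divided by live unpulsed cells gives survival, which should resemble last month's.
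5. Add nocodazole that evening as planned, leaving one transfected dish with an equal amount of DMSO only. Wash both on Wednesday.
6. Once the cells recover, apply your normal selection, and score editing around day ten.
7. Amplify and sequence across both insertion junctions. Neither a dark reporter nor antibiotic resistance proves that the donor landed correctly.

Keep that DMSO dish, because reports on nocodazole differ among labs and I can't promise that your timing will improve knock-in. The evidence for increased pulse sensitivity is also limited. If you ever move the overnight treatment ahead of the electroporation, check tolerance on a small arrested sample then. For the schedule you posted, go ahead as usual.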